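Can a transfection control respond to the treatment? In human cells, boosting a scarce threonine transfer RNA can increase a GFP control that barely uses its codon, possibly through reading of related codons. Normalizing to GFP then shrinks the target protein's apparent gain. Any expressed reference has biology of its own.

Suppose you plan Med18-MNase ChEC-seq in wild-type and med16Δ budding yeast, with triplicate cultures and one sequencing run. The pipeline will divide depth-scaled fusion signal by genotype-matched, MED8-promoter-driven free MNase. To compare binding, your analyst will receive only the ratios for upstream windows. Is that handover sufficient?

This reference is also made by the perturbed cells, and a ratio alone conceals which term moved. Read the deletion for the transfer RNA and free MNase for GFP. Increased control expression and cleavage can survive depth scaling, and your analyst would see lost binding. Unlike the GFP case, the replacement reference comes from the reads themselves.

1. Supply westerns of both proteins and complete scaled tracks, overlaying the controls.
2. If protein levels or control tracks differ by genotype, sum 500 bp upstream of each transcription start (U) and 500 bp centered on its accessible, unbound end site (T).
3. Calculate log2(U/T) within each library and compare genotypes across gene sets.
4. Display free MNase's score separately as a negative control, without subtracting it.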